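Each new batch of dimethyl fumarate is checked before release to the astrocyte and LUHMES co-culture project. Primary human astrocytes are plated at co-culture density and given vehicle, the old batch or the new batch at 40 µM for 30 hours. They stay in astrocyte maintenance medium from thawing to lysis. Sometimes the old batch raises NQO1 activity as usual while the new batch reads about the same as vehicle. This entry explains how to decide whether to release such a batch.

Read the result against the matched vehicle in the ordinary way. A flat response can mislead when astrocytes have been moved into Advanced DMEM/F12 neuronal medium, which can raise basal Nrf2 activity enough to hide an activator. These cells never left maintenance medium, and the old batch shows that they can respond. No comparison of media is needed.

1. Divide each batch's protein-normalized NQO1 activity by the vehicle value. This puts both batches on the same scale and allows for differences in cell number.
2. Inspect the wells and protein yields, because damaged cells may fail to induce the enzyme.
3. Review the weighing, dilution and storage records. A preparation error or a degraded stock can make good powder look inactive.
4. Dissolve fresh powder from the new batch and repeat the assay beside the old batch. This separates a faulty solution from faulty material.
5. Release the batch if its induction matches the old one within normal assay variation. If it remains inactive while the old batch works, withhold it and contact the supplier.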